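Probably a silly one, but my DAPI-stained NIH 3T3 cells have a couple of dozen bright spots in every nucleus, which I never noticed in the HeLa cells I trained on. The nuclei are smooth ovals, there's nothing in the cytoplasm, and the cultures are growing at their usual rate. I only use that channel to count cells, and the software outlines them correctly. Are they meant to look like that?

Yes, they are meant to look like that. NIH 3T3 cells are from mouse, and the spots are chromocentres, where the tightly packed DNA around the centromeres of several chromosomes clusters together. In mice this DNA is rich in AT repeats, which DAPI binds especially well, and a couple of dozen spots per nucleus is typical. Human cells such as HeLa lack such prominent clusters, so their nuclei look more even.

Since the software outlines the nuclei correctly, you can carry on counting with your current settings.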